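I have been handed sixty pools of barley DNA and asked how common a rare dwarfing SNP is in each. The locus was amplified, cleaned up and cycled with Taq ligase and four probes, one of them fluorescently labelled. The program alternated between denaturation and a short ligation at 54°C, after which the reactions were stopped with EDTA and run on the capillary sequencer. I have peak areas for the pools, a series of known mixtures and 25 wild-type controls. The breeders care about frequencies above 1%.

Is there anything in the cycling that I should fix first? When ligase chain reaction is followed in real time with a DNA-binding dye, each cycle needs a warm pause to melt unjoined probes before the reading. The ligase seems to keep making false product during that pause, even above the probes' predicted melting temperatures. With such a program I would trim the pause before trusting a low frequency.

These products, though, were measured on the capillary after the reaction had been stopped. The program has only two steps, so there is no read hold to shorten. Ordinary calibration is the right approach.

I will check that the peaks are the expected size and on scale, then fit peak area against frequency over the range where the mixtures respond steadily. The ligation step can produce some background of its own, which the controls will measure. Their mean plus three standard deviations gives my detection threshold, and their mean plus ten gives my quantification threshold. Provided both convert to frequencies below 1%, I will read the pools off the curve and send the table.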